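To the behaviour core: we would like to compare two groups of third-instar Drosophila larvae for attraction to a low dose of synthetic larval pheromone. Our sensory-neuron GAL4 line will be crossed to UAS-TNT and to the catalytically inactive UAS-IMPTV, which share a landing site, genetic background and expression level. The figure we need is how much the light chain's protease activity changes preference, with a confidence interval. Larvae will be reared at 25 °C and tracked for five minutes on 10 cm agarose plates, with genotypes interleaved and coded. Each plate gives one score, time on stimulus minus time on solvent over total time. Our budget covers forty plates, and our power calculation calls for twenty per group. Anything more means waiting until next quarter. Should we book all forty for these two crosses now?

My first concern is whether two crosses can support the number being requested. I would often want parental controls for a silencing experiment, since the insertion, the background or the burden of expressing a foreign protein could alter behaviour. But the quantity here is the effect of protease activity, and these groups share the driver, landing site, background and expression level. They differ in catalysis, which is exactly the comparison needed. Parental groups would take plates away from it without improving it.

Could inactive toxin have some effect of its own? That would matter for a comparison with normal larvae, but both groups carry the protein. Could active toxin change crawling, or act through leaky expression outside the intended neurons? Possibly, and that would limit a claim that these neurons detect the pheromone. Any resulting change in preference would still be an effect of the protease, however. Likewise, weak attraction at this low dose could leave little to abolish, but the interval would still describe the effect at the dose chosen.

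I also look for something that could make the interval falsely narrow or the difference spurious. Larvae sharing a plate may influence one another, especially with a pheromone involved, but each plate contributes only one score, so they are not counted as independent replicates. Interleaving and coding protect against drift and observer bias. Twenty plates per group meets the power calculation, and I see nothing here that undermines it.

I am confident the design answers the question as posed. I would book all forty now, twenty per cross, and report the TNT minus IMPTV difference in mean plate score with its 95% confidence interval.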